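A faint brainstem signal, a day after manganese tracer is injected into mouse cortex, is easily read as a weak connection. Yet the region may have been bright within hours, probably fading as its supply ran down. Any measurement made after a transient has passed can make a strong response look feeble.

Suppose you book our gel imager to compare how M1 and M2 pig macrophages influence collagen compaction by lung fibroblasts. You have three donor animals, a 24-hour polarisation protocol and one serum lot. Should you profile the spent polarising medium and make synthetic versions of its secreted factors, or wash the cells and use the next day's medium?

Next-day medium, like the next-day scan, may come after the peak. With human THP-1 cells, the wash removes the early M1 cytokines and can leave the subsets indistinguishable on gels. We suspect the same risk in pig cells, so we recommend the first option. Whereas an imager can just scan sooner, you must also exclude the polarising agents, which affect compaction.

Assay both collections from each animal, including TNF-α, IL-1β and IL-18, to see whether the differences fade. If so, match the 0–24 hour concentrations with recombinant factors in fresh medium, omitting the agents. Before comparing these cocktails, show that each, with its agents returned, compacts gels about as the original medium does.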